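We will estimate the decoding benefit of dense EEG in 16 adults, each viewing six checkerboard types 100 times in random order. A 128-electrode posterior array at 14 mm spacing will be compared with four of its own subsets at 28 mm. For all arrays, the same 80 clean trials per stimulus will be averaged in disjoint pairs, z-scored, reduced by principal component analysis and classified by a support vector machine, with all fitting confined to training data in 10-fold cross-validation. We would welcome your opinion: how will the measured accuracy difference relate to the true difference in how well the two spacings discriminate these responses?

The natural reading is that the measured difference fairly estimates the benefit of 14 mm over 28 mm spacing. The sparse arrays are drawn from the same recordings, so participants, trials and recording conditions are matched. Disjoint pairs and fitting confined to training folds keep test information out of the classifier.

The step that might undo this is trial averaging, since a change in noise could conceivably favour one density. For that, it would have to treat the arrays' noise differently. Here, averaging two roughly independent trials halves the noise covariance, whether that noise is local to an electrode or shared across the scalp, and leaves the mean evoked pattern intact. The separation between classes, in noise units, therefore rises by about 1.4-fold for every array, preserving their order and ratio. Accuracy is a nonlinear function of that separation, so the gap in percentage points belongs to two-trial averages and would narrow near ceiling, but averaging cannot manufacture an advantage where the arrays carry equal information.

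The natural reading holds. The measured difference should track the true difference in decoding performance under these conditions, within sampling error and without appreciable bias from averaging. For each participant, subtract the mean accuracy of the four subsets from the full-array accuracy, and report the mean of those 16 differences with its confidence interval, against a chance accuracy of 16.7%. The design is sound as proposed.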